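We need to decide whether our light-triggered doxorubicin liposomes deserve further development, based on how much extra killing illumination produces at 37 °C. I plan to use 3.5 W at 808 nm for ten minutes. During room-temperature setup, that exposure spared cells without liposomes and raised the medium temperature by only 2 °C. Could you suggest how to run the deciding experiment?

A quick comparison could credit drug release for cells that the laser itself killed. Assume 3.5 W is harmful at 37 °C, where tolerated power may fall to a third or a fifth. Thermal dose estimated from bulk warming cannot exclude this, because the cells may be hotter.

First irradiate liposome-free cells under final conditions at 0, 0.35, 0.7, 1.05, 1.4 and 1.75 W. Check metabolism and cell numbers after 24 hours, since evidence for that range is sparse. Then evaluate the liposomes below the first damaging power, keeping light-only controls.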